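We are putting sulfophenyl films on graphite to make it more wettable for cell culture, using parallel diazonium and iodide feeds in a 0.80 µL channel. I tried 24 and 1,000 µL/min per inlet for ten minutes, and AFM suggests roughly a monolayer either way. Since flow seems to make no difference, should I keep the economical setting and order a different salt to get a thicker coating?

Matching thin films can arise on opposite sides of a maximum. Fast flow allows little reaction, while slow flow accumulates iodine, which probably removes the aryl radicals. Keep your salt and try 120 µL/min per inlet, making channel volume divided by total flow 0.2 seconds. This target rests on limited evidence, so also run 60 and 240, all for ten minutes, and measure AFM heights at an identical location. Adopt whichever flow gives the most film, then thicken it by running longer. Expect a few nanometres to take hours.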